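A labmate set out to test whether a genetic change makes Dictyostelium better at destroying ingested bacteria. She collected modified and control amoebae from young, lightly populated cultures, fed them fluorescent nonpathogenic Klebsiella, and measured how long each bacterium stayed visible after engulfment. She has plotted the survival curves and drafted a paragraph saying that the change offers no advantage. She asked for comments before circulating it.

Harvesting early in exponential growth is customary, but it yields controls that finish in only 3–5 minutes. Such a baseline exposes defects well and can conceal gains, so her conclusion is premature. She should slow the controls by growing them to 2–5 × 10⁶ cells/mL, selecting the lowest density at which median fluorescence lasts 15–20 minutes and cells still move and feed well. This pilot matters because the effect may not hold in every strain. She should then repeat the comparison with both lines equally dense, and state that density in her conclusion.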